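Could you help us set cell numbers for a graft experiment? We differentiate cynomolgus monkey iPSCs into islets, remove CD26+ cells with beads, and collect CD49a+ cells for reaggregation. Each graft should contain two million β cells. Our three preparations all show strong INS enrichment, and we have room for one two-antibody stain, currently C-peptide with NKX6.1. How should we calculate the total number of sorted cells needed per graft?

Your calculation needs the β fraction, and interpreting the grafts requires knowing what accompanies it. Replace NKX6.1 with somatostatin to learn both.

In human stem-cell-derived islets, δ cells can be retained during CD49a capture, sometimes amounting to roughly one cell in six. C-peptide with NKX6.1 would leave those cells unnamed, as would C-peptide with SLC18A1. They matter because somatostatin restrains insulin release. Experience varies among laboratories, and monkey cells may sort differently, so test each preparation as follows.

1. Confirm that both antibodies work on monkey pancreas. Plate a sorted aliquot thinly, so that touching cells do not appear to contain both hormones, and stain for C-peptide and somatostatin with DAPI.
2. Assign about 500 cells to four groups: C-peptide-only (presumptive β), somatostatin-only (δ), double-positive (polyhormonal) and double-negative.
3. Divide each tally by the DAPI+ total, n. Each resulting fraction p has a 95% counting margin of about 1.96 × √(p(1−p)/n).
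4. Divide two million by the C-peptide-only fraction. This is the number of sorted cells per graft, before allowing for reaggregation losses. Multiply it by the somatostatin-only fraction to estimate the accompanying δ cells.
5. Measure INS, GCG and SST with monkey-compatible qPCR primers in the CD26+, CD49a+ and flow-through fractions. If SST is highest in the CD49a+ material, that supports δ cells traveling with your β cells. INS enrichment alone cannot exclude this.
6. Where δ cells are common, record the grafts as β-enriched with δ cells. Compare their share across experimental groups, and use it as a covariate if you have enough independent preparations.
7. Should many cells lack both hormones, or GCG stay high, reserve another aliquot for SLC18A1 and glucagon.

If you later attribute a gene's expression to the grafted β cells, first co-stain its product with insulin and with somatostatin.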